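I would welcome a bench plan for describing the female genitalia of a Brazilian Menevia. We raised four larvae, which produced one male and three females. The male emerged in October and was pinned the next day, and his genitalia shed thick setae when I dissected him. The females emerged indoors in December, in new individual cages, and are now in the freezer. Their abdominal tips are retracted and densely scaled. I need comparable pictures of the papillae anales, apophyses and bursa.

Packets of loose setae in female mimallonids apparently arise during mating, when a male's deciduous setae lodge in pouches beside the papillae anales. Because extension can drive them out, a possibly mated female should be imaged beforehand and her pouch contents collected. Your only male, however, was dead weeks before these females emerged in their own cages. They cannot carry setae from a mating, so use the standard preparation.

First, thaw one female, detach her abdomen and label both parts with the same code. Set out clean dishes and tools as you would for any dissection.

Second, macerate the abdomen in gently warmed 10% potassium hydroxide, with gloves and goggles on. Inspect it often, and rinse it in water as soon as the tissue has softened and cleared.

Third, descale it in dilute ethanol and flush out the digested tissue. You can discard the washings.

Fourth, work the terminal segments outward with a soft brush while they are still flexible. Aim for the same degree of extension in all three females, so that your figures are comparable.

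Fifth, open the membrane between the seventh and eighth segments and free the genitalia, taking care with the ductus and corpus bursae. Preserve any pouches or sacs associated with the apophyses posteriores, as they are female structures and belong in the description.

Sixth, apply a light stain and make submerged, focus-stacked images from the ventral and dorsal sides. Use the same magnification throughout and include a scale bar.

Finally, store each preparation in glycerol with its abdominal skin, and repeat the process for the other two. State in the paper that the females were reared and unmated, so that readers understand that they offer no test of whether this species transfers setae.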